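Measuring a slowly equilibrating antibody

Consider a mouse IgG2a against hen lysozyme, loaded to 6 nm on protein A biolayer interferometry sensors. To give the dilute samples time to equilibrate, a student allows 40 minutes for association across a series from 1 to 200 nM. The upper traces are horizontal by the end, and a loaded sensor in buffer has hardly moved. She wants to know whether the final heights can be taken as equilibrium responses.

A horizontal trace shows only that gains and losses cancel. Certain antibodies are shed from protein A more quickly after binding antigen, so their traces rise, flatten and eventually sink. Stopping midway gives a convincing imitation of equilibrium. The buffer sensor carries no complexes and cannot report their departure. With a small antigen, the distortion can be severe, since shedding just 5% of this load costs 0.3 nm.

To find out, the student should watch for longer. She loads three sensors equally and follows them for up to two hours in 200 nM lysozyme, an unrelated protein and buffer. A fourth, bearing an unrelated antibody, goes into lysozyme. If only the specific pair's raw trace descends faster than the buffer trace, antigen is inducing release. It need not sink below that trace to count.

In that event, she should measure on amine-reactive sensors, where the antibody is held covalently. Even without a visible decline, heights from such long runs deserve trust only after covalent sensors reproduce the curve shapes and constants.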